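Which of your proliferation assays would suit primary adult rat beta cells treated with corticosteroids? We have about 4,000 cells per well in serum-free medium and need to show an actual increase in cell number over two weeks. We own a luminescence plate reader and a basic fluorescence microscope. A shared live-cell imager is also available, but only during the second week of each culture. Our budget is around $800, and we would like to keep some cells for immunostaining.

Direct counting of stained nuclei is the best fit, with EdU as supporting evidence. It measures cell number itself, works on your microscope and leaves every well available for immunostaining. I would skip luminescent ATP assays and metabolic dyes, because corticosteroids can change metabolism and cell size, shifting the signal without any change in number. ATP assays also destroy the cells.

Seed matching plates and fix one when treatment starts, one to three days after plating, then the others on treatment days 7 and 14. Renew medium and steroid every three days, and expect little gain before the second week. Use four to six wells each for vehicle and steroid. The baseline is essential, since having more cells than vehicle at day 14 could simply mean better survival. You need to exceed the starting count, ideally in three independent isolations.

Fix in 4% paraformaldehyde for 15 minutes, then stain for insulin and with Hoechst at 1 µg/mL. Photograph whole wells at low magnification and count insulin-positive cells in Fiji or CellProfiler, both free. Whole wells matter because beta cells settle unevenly, and a 384-well plate makes this manageable. Check the automated counts by eye in clusters, and wash gently, leaving a little liquid behind, since lost cells can easily hide a modest gain.

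In a few extra wells, add 10 µM EdU for the 48 hours before fixation to show that the beta cells are replicating. Keep these separate from your counting wells, as EdU can slow subsequent divisions. Hoechst, a small EdU imaging kit and an insulin antibody should come close to $800, so borrow secondary antibodies if you can. If money is tight, Ki67 staining can replace EdU.

The shared imager is most useful for scanning all the fixed plates during week two, as the baseline plate will keep in PBS at 4°C. Do not delay dosing to match its availability, because these cells can lose their steroid response by day 6 of culture while still looking healthy. The imager can also record divisions by phase contrast, but avoid confluence as a readout because spreading mimics growth, and avoid prolonged live Hoechst imaging because it is toxic.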